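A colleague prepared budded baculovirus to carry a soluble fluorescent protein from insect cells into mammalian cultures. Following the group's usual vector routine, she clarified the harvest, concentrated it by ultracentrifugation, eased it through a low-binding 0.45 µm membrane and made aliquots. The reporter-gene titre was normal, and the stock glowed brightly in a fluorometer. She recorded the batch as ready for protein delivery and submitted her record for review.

The membrane came after the ultracentrifuge, and neither release check would reveal the harm that this can do. Filtered concentrates can deliver genomes almost normally while delivering far less free protein. The fluorometer offers no reassurance, since escaped protein glows too. Gentle pressure and low-binding material cannot be assumed to protect the particles.

I would hold the batch until she has measured cargo fluorescence in recipient cells 4–8 hours after exposure, with the reporter read separately at 24 hours. If delivery is poor, she should replace it.

The routine also needs changing. Filtration belongs directly after clarification, when the supernatant is dilute. Everything later should use sterile tubes, sterile buffer and aseptic handling, with a sample cultured to detect contamination. Early filtration may cost some cargo, but it yields stocks that deliver well.

If local rules demand a final filter, she must measure its cost, because no safe pore size has been established. She should divide one concentrate, filter half, and compare cellular cargo signals at the same non-saturating transducing dose.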